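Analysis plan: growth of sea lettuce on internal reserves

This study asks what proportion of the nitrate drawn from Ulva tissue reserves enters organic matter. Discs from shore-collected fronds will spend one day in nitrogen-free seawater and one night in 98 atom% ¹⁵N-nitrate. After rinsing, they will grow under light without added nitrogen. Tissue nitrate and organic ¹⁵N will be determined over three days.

The primary outcome will be excess organic ¹⁵N gained / (f × total tissue nitrate lost), where f is ¹⁵N-nitrate divided by total nitrate in extracts of freshly rinsed, time-zero discs. Each batch will contribute at least three replicates, and later harvests will test whether f stays stable.

We will not substitute the tracer's enrichment, because nitrate acquired on the shore may persist through pretreatment. A half-labeled reserve would halve apparent assimilation and suggest a loss that never occurred. Other sinks will be considered only after this adjustment.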